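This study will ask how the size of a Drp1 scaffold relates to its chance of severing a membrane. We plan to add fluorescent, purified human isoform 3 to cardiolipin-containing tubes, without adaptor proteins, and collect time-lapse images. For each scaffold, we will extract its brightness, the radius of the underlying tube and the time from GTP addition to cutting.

Qualify each fluorescent preparation with no unlabeled Drp1 present, because active protein in a mixture could mask a defective probe. After spinning out aggregates, require two results. The probe must stay on 25 mol% cardiolipin tubes after a ten-minute incubation and a wash. It must also release phosphate faster with cardiolipin liposomes than without, measured by malachite green (1 µM protein, 1 mM GTP, 100 µM lipid, 37 °C). Include wild type and, for dyes, a mock-labeled sample.

Bright scaffolds are insufficient evidence of function. Drp1 carrying Alexa 488 maleimide on native cysteines sometimes still binds, yet has essentially no lipid-stimulated activity, so that labeling is excluded. GFP impairs the enzyme at either terminus, and because outcomes vary among laboratories, no construct is exempt from qualification.

We will begin with C-terminal mEGFP, holding N-terminal mEGFP and BODIPY-FL iodoacetamide as reserve candidates. Once qualified, the fusion will be imaged at 0.5 µM with 0.5 µM unlabeled Drp1, and cutting will be compared with that of unlabeled protein at matched radii. Only movies from qualified preparations will enter the analysis.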